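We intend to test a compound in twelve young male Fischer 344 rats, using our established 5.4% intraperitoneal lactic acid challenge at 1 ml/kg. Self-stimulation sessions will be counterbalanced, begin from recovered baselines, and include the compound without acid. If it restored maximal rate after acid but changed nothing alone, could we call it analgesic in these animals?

General stimulation is the obvious objection, and your compound-alone result would answer it.

A single strong challenge can also mislead when some subjects are far more susceptible than others. Females of this strain can need only 1.8% for comparable depression, and limited evidence suggests that 5.4% can nearly halt their responding, with recovery unfinished after two weeks. Findings are mixed across labs, so a study including females should check and calibrate each sex.

Your rats are all male, so that mismatch cannot arise, and 5.4% permits repeated testing in males. Go ahead as planned. Compare each rat's fall in maximal rate under compound and vehicle, and report an analgesic-like effect in males against 5.4% acid.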